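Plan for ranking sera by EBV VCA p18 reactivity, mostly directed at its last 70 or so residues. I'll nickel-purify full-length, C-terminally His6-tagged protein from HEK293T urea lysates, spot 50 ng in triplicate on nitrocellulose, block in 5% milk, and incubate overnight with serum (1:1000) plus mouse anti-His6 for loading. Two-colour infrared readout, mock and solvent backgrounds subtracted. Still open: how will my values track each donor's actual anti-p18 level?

The tag adjoins the main antigenic region, so bound anti-His6 could conceivably obstruct serum antibodies. To upset the ranking, it would have to hide a large share of the epitopes, and do so unequally between donors.

Six histidines hide almost nothing themselves. A bound antibody would hinder access mainly to the nearest residues of a flexible, urea-denatured stretch about 70 residues long. Also, 50 ng of p18 is roughly 3 pmol, and occupying every tag would take roughly 200–400 ng of IgG on each spot, far more than normally binds at blotting dilutions. Plenty of antigen should remain free for serum diluted 1:1000. Every spot also receives the same anti-His6 concentration, so any small loss will be largely shared.

I'll divide background-subtracted serum signal by the His6 signal and average the triplicates. Within the scanner's linear range, these values should rise with each donor's anti-p18 level and give a sound relative ranking, with only closely matched sera swapping places through ordinary assay noise.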